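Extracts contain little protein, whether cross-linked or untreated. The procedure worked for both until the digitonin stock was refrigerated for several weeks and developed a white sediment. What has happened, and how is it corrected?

The digitonin has most likely precipitated. It commonly does so in cold aqueous storage, leaving too little dissolved detergent to solubilise the membranes. That is why treated and untreated samples failed together.

- To rescue the stock, heat the whole tube, sediment included, at 95 °C for about five minutes and mix until clear. Cool it before adding it to samples, and use it that day.
- Replace it if it stays cloudy or quickly precipitates again. Do the same if you have already drawn off much of the liquid, because the concentration is now uncertain. Make 5% high-purity digitonin in water with the same heating, taking care not to inhale the toxic powder.
- To confirm the fix, extract equal portions of untreated material with reheated and fresh stock at your usual ratio, typically 4 to 6 g per g protein. Compare supernatants and pellets by BCA assay or SDS-PAGE. Protein should return to the supernatant.

If fresh stock also fails, recheck the protein input and titrate from 2 to 8 g per g, since lots vary. In future, make small batches or freeze single-use aliquots at −20 °C, reheating as needed.

Any pellets you kept cold or frozen from the failed extractions should still contain the membrane proteins and are worth extracting again, though fragile complexes may have suffered.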